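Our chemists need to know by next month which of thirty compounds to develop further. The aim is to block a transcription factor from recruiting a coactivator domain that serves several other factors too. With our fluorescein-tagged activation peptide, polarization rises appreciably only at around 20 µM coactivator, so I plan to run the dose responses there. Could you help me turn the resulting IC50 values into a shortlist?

A quick shortlist could make your best compounds look mediocre and alike, because they must occupy much of that 20 µM protein before the signal falls. Change the tracer first. Find another factor that binds the same surface more tightly, and label its established binding fragment. Check solubility, measure Kd, and lower protein to Kd plus half the tracer concentration. Require your activation peptide, now unlabeled, to displace it as the positive control. Then rank compounds by full competitive equilibrium fits, and confirm the leaders against your own factor by pull-down.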